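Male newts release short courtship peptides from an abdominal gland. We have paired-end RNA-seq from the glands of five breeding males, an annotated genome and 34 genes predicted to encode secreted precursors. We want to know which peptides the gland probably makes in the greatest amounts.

Consider a transcript with coding length C at depth c, and untranslated length U at depth u. Its TPM is roughly proportional to (Cc + Uu)/(C + U). When U dwarfs C, this approaches u. A long, deeply covered 3′ untranslated region can therefore lift a barely produced peptide towards first place, despite length normalisation.

We want c, so divide the aligned bases between start and stop codons by C, and rank on that. Then plot each leader's coverage to confirm that reads span the mature peptide. This reasoning has not been benchmarked, so check the secretion by mass spectrometry if possible.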